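When does being near something get mistaken for being in it? Cell membranes carry small pits called caveolae, often right beside clathrin-coated pits. Even a super-resolution image can place a protein from the clathrin rim on the caveola. A third colour, marking clathrin, exposes the ambiguity.

Epithelial cultures offer a larger example. A few cells resting on top of the sheet can express a reporter, and a flattened image merges them with the layer beneath. Side views distinguish these passengers from true members.

Both methods inflate membership until the adjoining structure is made visible.

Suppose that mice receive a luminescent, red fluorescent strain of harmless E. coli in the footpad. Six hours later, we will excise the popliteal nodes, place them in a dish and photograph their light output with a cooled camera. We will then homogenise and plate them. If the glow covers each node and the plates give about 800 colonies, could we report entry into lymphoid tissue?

Neither readout separates a surface from what it encloses, so both can exaggerate entry, and their agreement is no safeguard. The parts match as follows.

- The target, like the caveola or the sheet, is the lymphoid tissue.
- The neighbours, like clathrin or the resting cells, are the capsule and attached lymphatics.
- The merging step, like optical blur or flattening, is photographing or grinding the whole node.

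We could report live bacteria at the node, but entry would remain unproven.

Homogenates can yield hundreds to a thousand colonies from bacteria lying almost wholly outside lymphoid tissue. The share for this strain and route needs measuring. Alongside culture, fix nodes from additional mice with their adjacent tissue, section at several depths, and stain B220, CD3 and nuclei. Tile entire sections at about 40×. For each animal, count intact bacteria in surrounding tissue, capsule or subcapsular sinus, and each lymphoid zone, then report the fraction inside those zones.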